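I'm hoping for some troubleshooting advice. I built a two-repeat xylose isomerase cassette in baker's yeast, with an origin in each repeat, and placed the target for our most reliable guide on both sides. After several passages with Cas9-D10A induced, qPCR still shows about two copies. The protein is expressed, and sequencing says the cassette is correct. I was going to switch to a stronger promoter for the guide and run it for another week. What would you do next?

I would weaken one side before increasing expression. Your design puts a strong nick at each end, an arrangement that can fail even with an excellent guide. Simultaneous breaks may obstruct productive repair, although that explanation is unproven.

Leave one target intact. Build versions in which the other is replaced by a moderate target or a weak one, and supply both matching guides. For the moderate version, look for around one third to one half of your reliable guide's individual activity. A fluorescence reporter for nick-induced recombination is useful for shortlisting, but establish the real strengths in the rebuilt cassettes. Don't reject a partner just because it does little there by itself.

For every version, grow at least three cultures each with both guides, each guide separately and neither. After roughly three days of induction, calculate copies added per population doubling. Include your present strain, since outcomes depend heavily on context and this will show whether the redesign helped.

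Continue with the largest gain, and check by long-read sequencing that the new copies lie in tandem.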